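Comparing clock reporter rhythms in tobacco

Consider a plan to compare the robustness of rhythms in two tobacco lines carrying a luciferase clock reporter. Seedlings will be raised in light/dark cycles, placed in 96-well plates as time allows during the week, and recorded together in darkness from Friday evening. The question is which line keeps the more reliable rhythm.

Loading on different days risks confusing handling with genotype. In Arabidopsis on sucrose medium with DMSO, one to three extra light/dark cycles in the wells progressively weaken and delay subsequent rhythms in darkness. Whether tobacco responds likewise is unsettled, so treat the wait as a variable to control.

Omitting unfitted seedlings exaggerates robustness. Assign them a relative amplitude error of 1, and report the inclusive mean, fitted-only mean and failure percentage. For this comparison, raise both lines to the same age, load them together on Friday afternoon, and record from that dusk.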